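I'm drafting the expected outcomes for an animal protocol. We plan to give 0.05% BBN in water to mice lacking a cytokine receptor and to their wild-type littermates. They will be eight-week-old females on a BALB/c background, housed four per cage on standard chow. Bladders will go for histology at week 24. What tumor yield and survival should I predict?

Your forecast depends on a carcinogen keeping its familiar target in the particular host that carries your mutation. Yet strain and sex together can change both where tumors arise and how soon. When that happens, a schedule borrowed from other animals runs too long, and the tissue collected may hold little of the disease.

BBN's reputation for slow bladder disease in females fits C57BL/6 mice. Apply it to your colony and you will probably overestimate both survival and bladder yield, then mistake cancer deaths for general toxicity.

In ordinary BALB/c females on this dose and chow, about 85–90% of evaluable animals have carcinoma of the renal pelvis or ureter by 17–20 weeks, and a fifth or fewer have bladder cancer. Nobody knows why. Expect something similar in your wild types, although the rates rest on limited evidence. For the knockouts it is only a suspicion, since the deletion could alter the response.

Write that weight loss and deaths before week 20 are anticipated, most likely from invasive upper tract carcinoma, subject to necropsy. Bring the endpoint forward to about week 17, and monitor weight, hunching and blood in the urine from the first month. Pilot both genotypes, sectioning both renal pelves, both entire ureters and the bladder from every mouse, including any found dead.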